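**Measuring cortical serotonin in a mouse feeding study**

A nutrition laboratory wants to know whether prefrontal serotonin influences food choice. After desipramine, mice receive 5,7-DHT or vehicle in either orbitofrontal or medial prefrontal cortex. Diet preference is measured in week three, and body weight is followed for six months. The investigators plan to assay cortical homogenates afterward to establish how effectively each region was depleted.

A tissue serotonin value reflects both the initial damage and whatever recovery has followed. Local infusions leave most raphe cell bodies alive, probably allowing axons to regrow. In rats, both regions lose most of their serotonin by three weeks. By about three months, orbitofrontal levels can be normal while medial prefrontal levels remain partly reduced. A six-month assay could thus suggest that only one of two effective lesions had worked.

Verification belongs in a separate cohort, infused identically and collected as preference testing starts, with shams for each region. The rat evidence is limited and may not transfer to mice, so first pilot the depth and duration of depletion. Then allow 16 × (SD/difference)² + 1 mice per group for 80% power at a two-sided alpha of 0.05. An assumed SD of 25 percentage points and a 60-point deficit require four, before attrition. Compare raw concentrations with shams, including noradrenaline, dopamine and adjacent cortex.

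Attributing later weight changes to continuing depletion requires a later collection as well. Normal terminal serotonin does not justify excluding a mouse.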